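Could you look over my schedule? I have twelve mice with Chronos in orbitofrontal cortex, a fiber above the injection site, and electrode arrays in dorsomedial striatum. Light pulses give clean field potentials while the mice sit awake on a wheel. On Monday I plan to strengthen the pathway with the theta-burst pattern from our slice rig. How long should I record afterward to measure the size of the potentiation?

Record for 30 minutes, but expect little or no potentiation. Slice protocols work in some awake preparations, yet in this pathway theta-burst and 5 Hz tend to leave responses near control levels. The evidence is thin and labs differ, so make Monday a screen.

1. Collect a 30-minute baseline with 15 ms test pulses at 0.2 Hz, and continue those pulses after induction.
2. Compare theta-burst with time-matched sessions containing only test pulses. Otherwise, drift could pass for potentiation.
3. Include five minutes at 60 Hz, which should strongly depress responses and show that they can change. Run it last, because the depression persists.
4. Measure peak-to-peak amplitude in the 100 ms after each pulse. Keep electrodes where baseline responses significantly exceed the preceding 100 ms.
5. Calculate 100 × amplitude / mean baseline amplitude in one-minute bins. Average within each mouse, subtract the control change, and report a confidence interval.

Check that the bursts evoke spikes, and track wheel speed, which 60 Hz alters. Rely on theta-burst only if it clearly separates from your controls.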